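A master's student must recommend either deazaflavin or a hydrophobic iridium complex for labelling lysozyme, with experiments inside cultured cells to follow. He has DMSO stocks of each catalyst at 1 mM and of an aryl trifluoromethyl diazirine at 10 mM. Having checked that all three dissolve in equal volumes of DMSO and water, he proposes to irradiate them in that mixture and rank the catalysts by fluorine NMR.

Question 1. Why might his ranking mislead him?

The solvent that suits iridium harms its rival. Irradiated deazaflavin transforms DMSO into dimethyl sulfone and is itself destroyed faster as a consequence. A reaction that would finish within minutes in buffer may remain incomplete after several times as long. He should assess deazaflavin in buffer with only stock-derived DMSO. Support for the size of this effect is narrow, and although 2% DMSO is tolerated, no threshold has been defined.

Question 2. How should he obtain the conversions?

He should pipette 10 µL of diazirine stock and then 10 µL of deazaflavin stock into 980 µL of phosphate-buffered saline (PBS) at pH 7.4, giving 100 µM and 10 µM respectively. Iridium gets the same treatment in 1:1 DMSO/water. Ideally, he tries both catalysts in both media, which reveals the solvent effect, and relies most on PBS. For a single-solvent contest, he needs water-soluble iridium in PBS.

Each sealed vial receives a 10-minute argon sparge, since oxygen intercepts the catalyst triplet. He irradiates at 450 nm for 1, 2, 5 or 15 minutes, the short exposures separating fast catalysts, and keeps controls dark. After adding 100 µM 4-(trifluoromethyl)benzoic acid, he records ¹⁹F spectra, expecting standard, diazirine and alcohol product near −61.4, −64.2 and −76.6 ppm. Percentage conversion equals 100 × (1 − R/R₀), with R and R₀ the diazirine-to-standard integral ratios for lit and dark samples.

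Question 3. What must he check before recommending one?

If conversion stops short, he should look for catalyst loss in absorption spectra taken before and after irradiation, and for the sulfone's ¹H signal around 3.1 ppm. He must then label lysozyme in aerated buffer, because equal conversions can accompany unequal labelling. For cells, he should test toxicity, which tends to favour deazaflavin over cell-permeable iridium, and 10 mM glutathione, which may roughly halve deazaflavin's conversion.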